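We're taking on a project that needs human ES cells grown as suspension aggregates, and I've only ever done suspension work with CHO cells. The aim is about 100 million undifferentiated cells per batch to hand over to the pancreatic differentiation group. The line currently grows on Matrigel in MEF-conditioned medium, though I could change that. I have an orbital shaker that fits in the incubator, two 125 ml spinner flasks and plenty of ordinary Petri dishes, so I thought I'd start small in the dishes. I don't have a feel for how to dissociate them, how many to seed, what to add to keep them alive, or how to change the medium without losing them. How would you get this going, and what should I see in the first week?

I'd establish aggregates in dishes on the shaker, then make batches in the spinners. First adapt the cells to mTeSR1 on Matrigel for two or three passages, since it is more consistent than conditioned medium. Conditioned medium with Y-27632 can also let them attach to ordinary Petri dishes and grow as separate cells, at least in sparse, still cultures with the inhibitor left in, so check the dish bottom on day one if you try it. Unlike CHO cells, they survive poorly as lone cells in suspension and must aggregate overnight.

Take cultures at 70 to 80% confluence, treat with Accutase for five to seven minutes at 37°C, pipette gently and spin at 200 g for four minutes. Seed 300,000 to 500,000 cells per ml in mTeSR1 with 10 µM Y-27632, using 5 ml per 60 mm bacteriological dish. Start around 60 to 70 rpm, trying a few speeds because the optimum depends on orbit size. If cells stick, use ultra-low attachment six-well plates with 3 ml at about 90 rpm.

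Feed daily without inhibitor, changing half on day one and about 80% thereafter. Swirl the aggregates to the centre, transfer with a wide pipette to a conical tube and let them settle for five minutes. Early aggregates sink slowly, so spin those at 100 g for a minute.

Expect spheres of 50 to 100 µm on day one, with debris and up to half the cells lost. By day four or five they should be smooth and 150 to 250 µm, with roughly three times your input, though the first passage is often poorer. Passage with Accutase and inhibitor before they exceed 300 µm, when the centres begin to starve. Fused lumps call for faster shaking, and few aggregates for slower shaking or denser seeding. Cysts suggest differentiation.

After two or three good passages, seed siliconised spinners at the same density in 50 to 60 ml, at 40 to 60 rpm. At 1 to 1.5 million cells per ml, two flasks should meet your target. Check for over 90% OCT4-positive cells by flow cytometry and a normal karyotype, keep an adherent backup, and ask the pancreatic group what aggregate size their protocol needs.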